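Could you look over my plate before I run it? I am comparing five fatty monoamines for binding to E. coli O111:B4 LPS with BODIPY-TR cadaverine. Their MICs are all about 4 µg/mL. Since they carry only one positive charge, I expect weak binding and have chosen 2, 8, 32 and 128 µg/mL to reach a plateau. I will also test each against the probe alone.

Use 0.5, 1, 2 and 4 µg/mL instead. Such amines can displace much of the probe at a quarter of their MIC. From roughly double the MIC, fluorescence can drop, even below the critical micelle concentration, probably through quenching in mixed amine–LPS micelles. Your upper three doses could read falsely low while your LPS-free control looks normal. Support for this window is slim, so first take one amine up to 16 µg/mL with LPS and see where it turns. Rank at equal molar concentrations below that turn.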